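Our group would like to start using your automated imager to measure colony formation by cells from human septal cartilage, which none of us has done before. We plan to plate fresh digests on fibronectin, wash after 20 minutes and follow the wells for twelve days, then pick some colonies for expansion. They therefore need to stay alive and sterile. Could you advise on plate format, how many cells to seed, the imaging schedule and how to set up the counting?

I would use six-well plates and label-free, whole-well imaging, which leaves room for picking and lets the lids stay on. Seed sparsely, because about half of fresh septal cells can attach to fibronectin in 20 minutes, and crowded wells cannot be counted or picked. Attachment varies between labs and donors, so check yours on the first scan.

Coat overnight at 4°C with 10 µg/ml fibronectin in PBS containing calcium and magnesium. Pass the digest through a 40 µm strainer and count viable cells. For the first donor, seed 50, 150, 500 and 2,000 cells per well in triplicate, in serum-free medium, with the highest covering poor attachment or colony formation. After 20 minutes at 37°C, wash gently and add 2 to 3 ml of growth medium, such as DMEM/F12 with 10% FBS. Feed every two to three days. For later donors, choose the density giving roughly 10 to 30 separate colonies per well.

Scan after washing to count attached cells and flag clumps, then on days 1, 3, 5, 7, 10 and 12. Use phase contrast or brightfield at 4x with about 10% tile overlap, or 10x if single cells are unclear. Use 37°C and 5% CO₂ if your model offers them, and otherwise limit each plate to about 15 minutes outside the incubator. Wipe the stage with ethanol, and clear lid condensation by swapping in a warm sterile lid in the hood.

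Define a colony as more than 32 cells, the usual chondroprogenitor cutoff, to exclude cells that divide only a few times. Segment the stitched images by texture, group neighbouring cells, and calibrate the minimum area against about 20 hand-counted colonies. Check a few wells manually, then lock the settings. Earlier scans will help you separate merged colonies. Report efficiency per cell seeded and per cell attached, since the first also reflects adhesion.

Pick isolated colonies that trace back to one cell, going before day 12 if they approach each other. Mark them underneath, lift them with cloning rings and trypsin, and transfer each to a 24-well plate. Attachment is not specific to progenitors, so test clones for sustained proliferation before calling them that. A spare plate stained with crystal violet gives you a backup count if segmentation struggles.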